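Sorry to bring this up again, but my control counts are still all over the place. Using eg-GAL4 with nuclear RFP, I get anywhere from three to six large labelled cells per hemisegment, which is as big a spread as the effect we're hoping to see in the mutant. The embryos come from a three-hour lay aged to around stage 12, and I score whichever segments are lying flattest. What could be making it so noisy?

My best bet is that you're pooling different segments and ages. eg labels NB2-4, NB3-3, NB6-4 and NB7-3, but at stage 12 the thorax has a fifth, provisionally called NB3-4, so some of your fives are probably real. Thoracic NB6-4 also makes neurons and glia, while the abdominal one divides into just two glia, so decide whether you count it. Scoring whatever lies flattest gives you a different mix each time, so choose a fixed set, such as A1 to A4, and mount ventral side up under a supported coverslip.

Age is probably just as important. A three-hour lay spans more than the whole of stage 12, and GAL4 and RFP add a lag, so late-forming NB7-3 may be visible in only some embryos. Do a one-hour prelay to clear retained eggs, collect for an hour at 25 degrees, and select embryos by how far the germ band has retracted.

The other likely contributor is that "large and red" doesn't reliably mean neuroblast. RFP persists in the progeny, and neuroblasts shrink as they divide, so GMCs can creep into the count. Co-stain for Deadpan and count double positives through the full stack, using anti-RFP if the signal is faint.

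To tell these apart, go back to your existing stacks and label each count by embryo, segment and degree of retraction. Consistent differences between segments point to position, while whole embryos running high or low point to age. If left and right sides of the same segment often disagree, suspect your size cutoff or patchy driver expression. Should that persist with Deadpan, switch to detecting endogenous eagle by antibody or in situ. If you need the thorax, score it separately and take the baseline from your own controls, as it's uncertain how often all five are detectable.

For the mutant comparison, match driver and reporter copy number, score blind, and treat each embryo's average as one replicate. About ten embryos per genotype is a sensible pilot. Bear in mind that many eg-GAL4 lines are insertions in eagle itself, so keep the driver heterozygous in both groups.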